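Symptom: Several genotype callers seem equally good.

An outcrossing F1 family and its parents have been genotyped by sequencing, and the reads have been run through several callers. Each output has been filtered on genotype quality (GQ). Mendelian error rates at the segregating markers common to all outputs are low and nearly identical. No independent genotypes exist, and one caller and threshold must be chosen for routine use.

Declaring a tie could leave you with a caller that reports tens of times more spurious SNPs than its rivals. Overcalling heterozygotes mainly turns monomorphic sites into apparent rare-allele SNPs, and those never enter a comparison of common segregating markers. They can survive even GQ ≥99.

Work through each complete output instead.

1. Exclude unrelated or poorly sequenced individuals, repeats and sites fixed for the alternative allele. Apply the GQ cutoff, then retain sites called in at least about 80% of individuals.

2. With n individuals called at a site, calculate Ho = heterozygotes/n and MAF = minor allele copies/(2n).

3. Infer the cross from these values, since parental calls may be wrong or absent.
   - Ho <0.2 means AA×AA. Every call carrying the minor allele is an error, and the hidden difference shows up here.
   - Ho of 0.2–0.8 with MAF ≤0.37 means AA×Aa. Errors are minor-allele homozygotes and inconsistent parents.
   - Ho of 0.2–0.8 with MAF >0.37 means Aa×Aa. Errors are homozygous parents.
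   - Ho >0.8 means AA×aa. Errors are homozygous progeny and heterozygous parents. This class flatters a caller that favors heterozygotes.

4. Repeat at several cutoffs, because GQ scales differ between callers. Define yield as the number of calls in the two middle, mappable classes.

5. Plot monomorphic-site errors and mappable-site errors separately against yield. Plot AA×aa errors against that class's calls. Choose the caller and cutoff by errors at matched yield.

6. For mapping, retain sites with consistent parents and Ho around 0.4–0.6, using a wider window in small families. This removes most spurious SNPs from any caller.

7. Confirm that Ho clusters near 0, 0.5 and 1, that mappable MAF peaks near 0.25 and 0.5, and that linkage groups match chromosomes.

These counts cannot reveal falsely heterozygous progeny at mappable sites, and the classes do not apply to inbred lines.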